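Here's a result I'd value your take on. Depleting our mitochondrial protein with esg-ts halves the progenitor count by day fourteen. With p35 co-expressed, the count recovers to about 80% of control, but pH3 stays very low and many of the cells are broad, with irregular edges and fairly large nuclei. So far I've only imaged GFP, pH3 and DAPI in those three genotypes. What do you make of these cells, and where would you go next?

My best guess is that they are arrested progenitors that p35 has kept alive, now drifting towards enterocyte fate and endoreplicating. That would mean you've rescued survival without restoring division. They could instead be enlarged, stressed stem cells, or an effect of p35 itself. DIAP1 alone can enlarge these stem cells, though p35 may differ.

Next I'd stain for Delta, Su(H)GBE-lacZ and Pdm1, and measure integrated DAPI against diploid enteroendocrine cells, at days four, seven and fourteen. Polyploid, Pdm1-positive cells indicate differentiation, Su(H)GBE without Pdm1 suggests stalled enteroblasts, and diploid, Delta-positive cells suggest arrested stem cells. EdU without pH3 would support endoreplication.

Include p35 alone, and compare outlines between cells of similar area, since larger stem cells tend to be more irregular anyway. Add the hairpin with UAS-lacZ, since Gal4 dilution could mimic rescue. Count pH3 across whole midguts, because resting mitoses are rare. If identity stays ambiguous, ReDDM tracing will show whether the cells differentiate.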